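The job of the LysM-EGFP mouse is to let us tell immune cells apart by their glow. In a healthy animal, neutrophils are bright and monocytes dimmer. Once Listeria is established in the spleen, though, their brightness largely overlaps, and the healthy threshold puts cells in the wrong bin.

Another mouse is built to delete genes in brown fat. Examine heart, liver and muscle, and it seems perfectly selective. Search more widely, and you find activity in a few cells of the brain's choroid plexus. Each tool earned its reputation in a narrower world than the one where it gets used.

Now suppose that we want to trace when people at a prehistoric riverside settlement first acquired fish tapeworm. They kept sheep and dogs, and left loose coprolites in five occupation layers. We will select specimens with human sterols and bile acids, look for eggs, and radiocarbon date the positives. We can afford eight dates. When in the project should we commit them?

Our lipid rule is the brightness threshold, and a village where dogs may eat leftovers and human faeces is the unfamiliar territory. What carries over from the mice is only the logic. From archaeology itself comes sparse evidence that chemically human coprolites can be full of dog DNA, for reasons still untested. Date too soon, and our earliest human infection might belong to a dog.

So commit the dates after checking host DNA, because even a clear lipid profile is provisional. Sequence every candidate, however human it looks, using about a quarter of a gram of interior and two to four million shotgun reads. Compare dog and human counts with blanks and sediment, and confirm ancient damage. Set dog-dominated specimens aside as possibly canine, and spend your dates where both methods point to a person.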